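How much does a cell lose when one protein is removed? Immunologists deplete Sec22b to block a delivery route used in displaying antigens. A separate compartment holding an antigen-trimming enzyme can nearly vanish too, possibly through misrouting, so the route may receive undue credit. Whenever functions rely on common equipment, disturbing one can disturb another.

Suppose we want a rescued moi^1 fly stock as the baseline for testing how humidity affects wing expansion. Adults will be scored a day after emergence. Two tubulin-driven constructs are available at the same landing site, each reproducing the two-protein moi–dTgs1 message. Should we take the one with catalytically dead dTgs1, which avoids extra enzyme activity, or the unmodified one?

The first choice treats moi^1 as affecting Moi alone, much as the knockdown is taken to affect one route. Here the common equipment is an RNA, and the unnoticed loss is dTgs1. Wing failures from that loss could obscure those caused by humidity.

This point mutation leaves about half the normal dTgs1, by a route not yet established. Inactive enzyme cannot fill the gap, so expect survivors, but with faulty wings in roughly one in six. Choose the construct with both coding sequences intact, which strongly reduces these defects. Confirm restored dTgs1 by western blot, and compare wings with matched wild type, counting every emerging adult before discarding any.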